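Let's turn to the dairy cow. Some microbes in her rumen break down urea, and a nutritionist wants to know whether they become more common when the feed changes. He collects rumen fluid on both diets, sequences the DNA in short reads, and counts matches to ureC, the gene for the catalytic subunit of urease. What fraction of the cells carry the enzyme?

He can't tell yet. A lone marker, however carefully searched, can read ten times higher than its partner and point the opposite way, probably through mistaken matches. Does ureC? He finds out by counting ureA and ureB too.

Divide each count by gene length and copies per carrier, then by the average count per length of universal single-copy genes. Now ask three questions. Do the fractions match? Do the organisms match? Do the diet responses match? You need three yeses. Otherwise, recount the shared lineages, show every estimate, and tentatively trust the lower ones with plausible organisms.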